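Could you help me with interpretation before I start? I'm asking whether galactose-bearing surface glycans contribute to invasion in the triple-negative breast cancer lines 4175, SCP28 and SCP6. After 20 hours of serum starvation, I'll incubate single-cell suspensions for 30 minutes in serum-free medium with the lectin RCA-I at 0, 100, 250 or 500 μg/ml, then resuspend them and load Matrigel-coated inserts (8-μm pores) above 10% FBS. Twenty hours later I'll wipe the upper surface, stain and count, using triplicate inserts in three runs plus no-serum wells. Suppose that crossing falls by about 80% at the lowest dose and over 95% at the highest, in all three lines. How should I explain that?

Let's follow what RCA-I does besides covering galactose. It is a multivalent agglutinin, and we are adding roughly 0.8 to 4 μM to suspended cells, with no serum glycoproteins to compete for it. Agglutination commonly needs only a few micrograms per milliliter, so even our lowest dose is well into that range. Pelleting presses the coated cells together, and resuspension won't reliably separate them. A single cell must already deform to pass an 8-μm pore, so clumping could explain much of an 80% fall.

Next, RCA-I is related to ricin and has its own ribosome-inactivating chains. It is much less toxic to cells than ricin, but these doses are very high, and preparations can contain traces of ricin too. Changing the medium leaves bound and internalized lectin behind, with 20 hours to suppress protein synthesis in cells that are already starved. Substantial injury is likely, and dye exclusion just after the 30-minute treatment would miss it.

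Then we wipe the insert, removing the clumps and dying cells that would have warned us. The no-serum wells measure only background crossing. Dose dependence and agreement among three lines don't help, because toxicity and agglutination predict both. Even rescue with lactose would show only that sugar binding is required, which is true of all these mechanisms.

We should therefore explain the fall as most likely reflecting toxicity and agglutination, and it would not establish that these glycans contribute to invasion. Before starting, we should titrate down by several orders of magnitude, inspect the suspensions at loading, and measure viable cell number and protein synthesis at 20 hours under matching conditions. Uncoated inserts would reveal a general loss of movement. If no dose reduces invasion while leaving cells single and healthy, we should change approach, for example by reducing galactosylation genetically and testing rescue.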